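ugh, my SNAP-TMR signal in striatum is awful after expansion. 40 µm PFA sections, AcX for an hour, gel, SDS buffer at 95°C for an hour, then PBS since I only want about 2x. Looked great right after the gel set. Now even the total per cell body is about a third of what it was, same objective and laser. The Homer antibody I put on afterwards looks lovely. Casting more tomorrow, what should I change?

I'd drop the SDS step and use a gel that reaches 2× without softening. My best bet is that your tagged protein is washing out in the hot SDS, though an hour at 95°C could also damage the dye or its linkage. TMR looked fine after setting, which largely clears polymerization, and dilution wouldn't reduce the total over a whole cell body. Homer doesn't rule this out, since a densely crosslinked scaffold is easier to retain and antibodies amplify what remains.

Anchor for one hour in 0.033 mg/mL AcX in PBS, from a fresh aliquot in dry DMSO. Wash out any Tris or glycine first, as they consume it. Soak for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/mL bis, 2 mg/mL each of APS and TEMED, and 20 µg/mL 4-hydroxy-TEMPO. Set for one hour at 37°C, then give three one-hour washes in pure water, where intact sections in this gel only reach about 2×. You may need to stain Homer before anchoring.

Results with unsoftened tissue vary between labs, so check one section for expansion, cracks and distortion. Run your current protocol alongside, measuring the same cells after setting and after the washes.

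As a fallback, put spare sections in 0.1 mg/mL AcX tonight at room temperature. Use your usual gel, try the SDS buffer at 70°C for one to two hours and wash thoroughly in PBS. Don't swap to proteinase K, which can cut the dye-bearing fragment loose.

Meanwhile, stain an existing dim gel with an antibody against SNAP or your protein that works on westerns. Strong staining in TMR-dim cells suggests that the protein stayed and the dye suffered.

Also make sure you're summing the entire cell in z, with the tissue side against the coverslip and ideally a water objective. A single confocal plane through a cell at 2× can give half the original total with no loss at all, and an oil objective loses more with depth.

If TMR stays weak, use that antibody after denaturation, alongside Homer. Adding more SNAP ligand then won't help, because the denatured tag can no longer react.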